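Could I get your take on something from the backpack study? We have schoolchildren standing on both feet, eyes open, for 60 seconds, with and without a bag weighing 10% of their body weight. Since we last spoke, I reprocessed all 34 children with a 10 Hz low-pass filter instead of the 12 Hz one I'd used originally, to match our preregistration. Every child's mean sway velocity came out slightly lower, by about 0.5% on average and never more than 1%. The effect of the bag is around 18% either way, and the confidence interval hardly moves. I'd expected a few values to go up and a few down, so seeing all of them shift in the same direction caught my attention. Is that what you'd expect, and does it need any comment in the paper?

Yes, that's exactly what you'd expect, and nothing is wrong. Mean velocity is the total path length divided by trial duration, and every small wiggle in the trace adds to that length. Lowering the cutoff from 12 to 10 Hz smooths away a little more of the fast content, much of it measurement noise, so every child's path gets slightly shorter. A mix of rises and falls would be more surprising.

The shift is tiny because nearly all sway in quiet standing lies below a few hertz, well clear of either cutoff. It also affects the bag and no-bag trials similarly, which is why your 18% effect holds.

For the paper, I'd keep it simple:

- Report the 10 Hz results as your primary analysis, since that's what you preregistered.
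- Give the filter type, order and cutoff, whether it ran forward and backward, and the sampling rate, because velocity values depend on these.
- Make sure all figures and secondary measures come from the reprocessed data.

The uniform shift needs no discussion. If you'd like to record the earlier run, one sentence is plenty: "Initial processing with a 12 Hz cutoff gave mean velocities within 1% of those reported and did not alter the conclusions."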